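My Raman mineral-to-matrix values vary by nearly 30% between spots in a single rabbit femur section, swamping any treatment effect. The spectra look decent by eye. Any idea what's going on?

My best bet is real tissue variation, compounded by polarisation. A micron-sized spot samples individual lamellae and tissue of different ages, and the usual phosphate ν1/amide I ratio is very sensitive to fibril orientation.

Start by measuring one spot ten times, refocusing each time, then rotate the section 90° and measure it again.

- If rotation changes the ratio, orientation is contributing. Use phosphate ν2 over amide III (1215 to 1300 cm⁻¹), which is much less sensitive, and align all sections identically. You can try this on your existing spectra if they cover that range. A matrix shoulder at 380 to 410 cm⁻¹ can inflate ν2, so fit 375 to 500 cm⁻¹ with four phosphate Gaussians plus an organic one near 392 cm⁻¹, summing only the phosphate areas. Anchoring the baseline on the shoulder would subtract real phosphate. If fits are unstable, integrate 410 to 460 cm⁻¹, accepting some matrix contribution.
- If repeats vary by more than about 5%, suspect noise or baseline fitting under the weak matrix band. Photobleach first, acquire longer, and use areas with fixed local baselines.
- If values follow the anatomy, it's tissue age. Compare like regions, ideally between fluorochrome labels, and avoid canals and lacunae.
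- If the section is embedded and outliers lie near pores, resin may be inflating the matrix bands. For PMMA, check 812 cm⁻¹ and subtract a scaled resin spectrum.

Some spread will remain, so average 20 to 30 spots per region and treat each animal as one replicate. With a 30% standard deviation, 25 independent spots give a standard error of about 6%. If that still isn't enough, quantitative backscattered electron imaging measures mineralisation across the whole section.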